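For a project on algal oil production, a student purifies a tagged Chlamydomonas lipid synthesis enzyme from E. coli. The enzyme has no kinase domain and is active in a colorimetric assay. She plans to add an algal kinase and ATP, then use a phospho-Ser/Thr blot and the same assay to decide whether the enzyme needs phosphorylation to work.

Question 1. What could her design miss?

Answer. Bacterial kinases may already have phosphorylated and activated the enzyme, masking the algal kinase's effect. The evidence is slim, so she should check.

Question 2. Which samples does she need?

Answer. She should blot and assay equal amounts of untreated, mock-treated, phosphatase-treated and rephosphorylated enzyme, removing the phosphatase before adding kinase.

Question 3. What would implicate phosphorylation?

Answer. Signal and activity would both diminish with phosphatase and come back with kinase. Without that recovery, lost activity might only reflect damage.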